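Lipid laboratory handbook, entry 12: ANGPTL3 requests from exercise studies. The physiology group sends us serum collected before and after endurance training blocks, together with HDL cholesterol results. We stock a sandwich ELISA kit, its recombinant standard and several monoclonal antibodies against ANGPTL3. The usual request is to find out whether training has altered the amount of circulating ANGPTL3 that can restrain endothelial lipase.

Use a single monoclonal for both capture and detection. Inhibition needs trimers, yet inactive full-length monomer appears to dominate serum. The kit's two-epitope sandwich includes it, so expect more than double the trimer value.

1. Request fasting samples, because meals raise ANGPTL3/8 and slightly lower trimers.
2. Prepare biotinylated and detection-labelled portions of one N-terminal clone. Only oligomers can bind both.
3. Calibrate with wild type verified by blue native PAGE, since the standard must be trimeric. Use nM = (ng/mL)/190.
4. Assay Superdex 200 serum fractions to show that trimer signal peaks ahead of the larger total peak.
5. Repeat with separate wild-type and trimerisation-defective L124A spikes to prove selectivity. Wild type should boost trimer signal, and L124A essentially only total.
6. Confirm monomer by immunoprecipitation and blue native PAGE, because column markers mislead.
7. Correct for any response to purified ANGPTL3/8, which could bridge the antibodies.
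8. Report trimer, total, their mass ratio and ANGPTL3/8, without inferring percentage inhibition. Supporting human data are scarce, so check whether training shifts the ratio.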